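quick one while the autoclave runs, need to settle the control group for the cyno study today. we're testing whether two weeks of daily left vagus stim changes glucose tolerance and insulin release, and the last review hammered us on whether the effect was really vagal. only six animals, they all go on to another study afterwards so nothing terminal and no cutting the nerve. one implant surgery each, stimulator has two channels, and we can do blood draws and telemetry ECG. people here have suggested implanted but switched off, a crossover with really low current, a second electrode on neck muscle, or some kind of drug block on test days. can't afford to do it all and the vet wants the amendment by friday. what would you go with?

I'd use the neck muscle electrode as an active control, in a crossover with all six animals. It matches surgery, handling and nonvagal stimulation, so it best addresses the reviewers' complaint.

For the amendment:

1. Implant the vagal cuff and a sternocleidomastoid electrode together, far enough apart to avoid current spread, and allow three to four weeks for recovery. Identify the sympathetic trunk, gently separate it and photograph it outside the cuff, since the muscle control won't cover stimulating both nerves. It can adjoin or merge with the vagus in rhesus, and may in cynos.
2. Randomize three animals to each order, with two weeks per site and about four weeks of washout.
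3. Match pulse timing and daily schedule, setting the muscle current for a mild, comparable neck response.
4. Run an intravenous glucose tolerance test with insulin and C-peptide before and after each period, keeping fasting, sedation and time since stimulation constant. The second baseline checks for carryover.
5. Confirm that only the cuff engages the vagus, using ECG and fasting pancreatic polypeptide. Left-sided stimulation may barely change heart rate, so also check for vocal fold movement at implantation. If heart rate rises, look for enclosed sympathetic tissue before closing.

Switched off only controls for surgery and time, and your baselines partly cover that. Low current may still recruit vagal fibers. Atropine alters insulin release itself, and a test-day dose can't undo two weeks of adaptation, so it's better for a follow-up on acute cholinergic effects.

This design supports a vagal effect, but won't separate afferent from efferent pathways or exclude sympathetic fibers within the vagus, so word the claim accordingly.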